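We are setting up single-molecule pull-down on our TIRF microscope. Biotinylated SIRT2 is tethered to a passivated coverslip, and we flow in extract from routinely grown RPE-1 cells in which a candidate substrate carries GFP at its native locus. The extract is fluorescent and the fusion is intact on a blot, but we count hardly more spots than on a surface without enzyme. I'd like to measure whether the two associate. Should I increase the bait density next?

Change how you prepare the cells first. SIRT2 may grip the acylated candidate much better than the deacylated product, and cellular sirtuins may have converted most of it before harvest. Both forms fluoresce and blot, so your checks cannot distinguish them. Neither a denser surface nor inhibitor in the extract will put a lost group back.

Grow one set of dishes with 10 mM nicotinamide for 24 hours and another with vehicle. Adjust that starting exposure according to viability and the candidate's abundance and acylation. Prepare both extracts cold, add no NAD⁺, and run each through a SIRT2 channel and an enzyme-free channel. Subtract the background spots per field, then divide by that extract's GFP concentration, since treatment can shift expression.

Also immunoprecipitate the candidate from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A, and probe for several acyl groups. Evidence for this approach is limited, so check that acylation and corrected counts rise together. If they do, confirm the substrate relationship with a direct deacylation assay.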